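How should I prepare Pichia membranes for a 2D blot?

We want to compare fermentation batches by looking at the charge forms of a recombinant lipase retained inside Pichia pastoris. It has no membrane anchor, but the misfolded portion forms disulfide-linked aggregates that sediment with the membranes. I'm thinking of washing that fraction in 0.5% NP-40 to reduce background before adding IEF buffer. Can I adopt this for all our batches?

Test the wash on one batch first. In Saccharomyces cerevisiae, aggregates of certain overexpressed single-pass proteins dissolve in reducing IEF buffer if the membranes are unwashed, but grow and resist it after washes in 1% Triton X-100 that include high salt. The evidence stops at that system. Don't count on a different host, another detergent, a lower concentration or the lack of an anchor to protect you.

Make three equal aliquots. Give one no wash, one your NP-40 wash, and one the identical wash minus NP-40. Extract them with 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, and centrifuge (16,000 × g, 45 minutes, 20°C). Blot for lipase in equal proportions of the input, washes, extracts and pellets, all in reducing SDS buffer.

Poor recovery in every extract leaves the question open, so try 4% SDS or 6 M guanidine hydrochloride with reductant, neither of which can be focused directly. If NP-40 sends lipase into the washes or pellet, leave it out. If every extract contains most of the starting lipase, adopt your wash.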